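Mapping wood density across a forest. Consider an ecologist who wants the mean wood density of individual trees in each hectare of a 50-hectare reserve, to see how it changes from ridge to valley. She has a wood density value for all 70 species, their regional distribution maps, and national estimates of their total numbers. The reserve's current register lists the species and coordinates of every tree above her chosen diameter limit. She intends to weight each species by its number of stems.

A quick average over each hectare's species list would give a lone tree the same influence as a species with two hundred stems, discarding information the ecologist already has.

Such an average does have a proper use. When the only guide to local composition is a stack of range maps, abundance has to be approximated, often as total population divided by range area. Those approximations can be so poor that counting species equally comes closer to the truth, particularly when abundance is unrelated to the trait.

Here, however, the register locates every tree. The weights are actual counts for the very cells being mapped, and her intended calculation is correct. She assigns trees to hectares, tallies the stems n of each species, and computes Σnt/Σn, where t is that species' wood density. The share of trees in any category, such as evergreens, is their stem count divided by all stems in the hectare. These formulas hold whether or not common species have unusual wood. The regional maps and national totals play no part.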